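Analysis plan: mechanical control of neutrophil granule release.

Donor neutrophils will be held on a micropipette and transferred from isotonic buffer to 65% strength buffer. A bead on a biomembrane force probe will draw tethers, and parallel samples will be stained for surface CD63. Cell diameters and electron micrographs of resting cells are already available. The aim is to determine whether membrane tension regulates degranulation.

The wrinkles on resting neutrophils hold roughly 100% spare area, far more than this dilution should require. By A/A₀ = (V/V₀)^(2/3), a volume gain of about half demands only about a third more surface. Since wrinkles apparently open with little tension change, we predict a force ratio near 1.0, including in cells with low baselines. The literature is inconsistent, so the analyst must check this prediction against the recordings.

The primary outcome will be each cell's after-to-before force ratio, compared with isotonic transfers, with volume recorded at matching times. Sampling will account for donors and allow the confidence interval to exclude a 10% rise if force is unchanged. Arp2/3 inhibition will verify sensitivity. Squared force ratios will give apparent tension ratios, assuming constant bending rigidity.

Buffer strength will not stand in for tension. If CD63 changes while force does not, we will report an effect of hypotonic exposure, note that small or transient rises remain possible, and follow up with confinement and with stronger dilutions that leave cells intact.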